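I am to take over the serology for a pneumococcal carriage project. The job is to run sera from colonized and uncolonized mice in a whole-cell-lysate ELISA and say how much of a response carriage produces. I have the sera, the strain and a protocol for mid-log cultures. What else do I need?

I need a second coating. Colonized mice's sera generally bind mid-log broth lysate weakly and biofilm lysate better, even at matched protein, so the existing protocol could make a real response look negligible. That advantage requires a good biofilm former. I'll check our strain with crystal violet and bring in TIGR4 if staining is faint. Then I'll lyse washed 24-hour biofilms and broth cells identically, coat separate wells at 2 µg/mL and test every serum on both at 1:1,000. Both sets of readings are going into my report.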